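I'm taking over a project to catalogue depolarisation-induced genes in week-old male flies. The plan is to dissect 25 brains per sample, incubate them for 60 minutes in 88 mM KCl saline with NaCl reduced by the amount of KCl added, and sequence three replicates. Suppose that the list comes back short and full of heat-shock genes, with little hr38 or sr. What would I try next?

Most people would suspect osmotic shock, but the NaCl reduction keeps osmolarity unchanged. I'm more interested in the fact that everything is judged at one moment, chosen for a different way of provoking the response. A system that is merely running behind gives the same blank as one that can't respond. I remember the mutant mice whose uterus becomes receptive late: the implantation signal fails on the standard day and works on the next.

My standard day is the hour that suits optogenetic and thermogenetic firing. Stopping there, I would undercount activity genes, and might conclude that depolarisation had failed or that it mainly causes stress. The mice only tell me to question the clock. KCl depolarises promptly, and its transcriptional delay is unexplained.

What is known is that dissected brains induce these genes slowly in KCl. About 2.5-fold for hr38 and 1.5-fold for sr is all I should expect at 60 minutes, while 90 gives more genes and larger changes. So I'd keep the saline recipe, incubate continuously for 90 minutes, and lyse straight away, with both time-matched saline and freshly dissected controls. The evidence is thin and the peak could be later, so if I have brains to spare I'll run 60 and 120 minutes beside the 90.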